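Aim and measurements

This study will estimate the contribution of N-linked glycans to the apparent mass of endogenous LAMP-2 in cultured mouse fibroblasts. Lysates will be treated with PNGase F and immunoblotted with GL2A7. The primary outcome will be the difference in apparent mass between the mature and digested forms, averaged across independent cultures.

Antibody qualification will precede data collection. The outcome requires a detectable core, whereas GL2A7 loses its LAMP-2 signal in PNGase F-treated fibroblast lysates. Because findings are mixed across laboratories, its performance will be established locally.

A single lysate will supply a digest and a mock, with identical denaturation and incubation. Each will be probed with GL2A7 and a LAMP-1 antibody that recognizes the digested protein. A valid run must show LAMP-2 at approximately 100-110 kDa in the mock and shifted LAMP-1 in the digest. Invalid runs will be repeated after troubleshooting.

GL2A7 will qualify by detecting a band near 40-50 kDa. Otherwise, the first candidate will be an antibody to the relevant isoform's cytoplasmic tail, validated on deglycosylated mouse LAMP-2. It must meet the same criterion, as replacement is not certain to restore detection.

Both controls will accompany every subsequent batch. Blank digested lanes will be recorded as uninformative about size, abundance and extent of digestion. Mass differences will be calculated only from pairs in which both bands are visible.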